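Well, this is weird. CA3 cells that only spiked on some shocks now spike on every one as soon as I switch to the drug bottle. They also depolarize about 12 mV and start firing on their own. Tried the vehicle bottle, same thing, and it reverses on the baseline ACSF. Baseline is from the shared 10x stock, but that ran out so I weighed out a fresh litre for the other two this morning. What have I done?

Most likely I've put too much potassium in this morning's litre. Vehicle does it too, so the fresh ACSF is the suspect, and 12 mV would fit roughly double the usual K. I could have misweighed the KCl or picked up KH2PO4 instead of NaH2PO4, though that swap alone would only add about 1.25 mM.

Next is too little magnesium or calcium, from an omission, the wrong hydrate or precipitation. That would explain the extra spiking, but less easily the depolarization. After that come a bicarbonate error or poor bubbling. The vehicle itself is also in both bottles, though DMSO at 0.1% or less shouldn't do this.

I'll check my weights against the jars, look for cloudiness, and compare pH after gassing (7.3 to 7.4) and osmolarity with baseline. Normal osmolarity won't rule out a few extra millimolar KCl, but an electrolyte analyser would settle it. If any fresh ACSF is left without vehicle, I'll run that, then baseline plus vehicle, through the same line.

Unless the vehicle turns out guilty, I'll make new 10x stock, add calcium after diluting and gassing, and split one batch three ways. Today's drug comparisons need repeating in fresh slices.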